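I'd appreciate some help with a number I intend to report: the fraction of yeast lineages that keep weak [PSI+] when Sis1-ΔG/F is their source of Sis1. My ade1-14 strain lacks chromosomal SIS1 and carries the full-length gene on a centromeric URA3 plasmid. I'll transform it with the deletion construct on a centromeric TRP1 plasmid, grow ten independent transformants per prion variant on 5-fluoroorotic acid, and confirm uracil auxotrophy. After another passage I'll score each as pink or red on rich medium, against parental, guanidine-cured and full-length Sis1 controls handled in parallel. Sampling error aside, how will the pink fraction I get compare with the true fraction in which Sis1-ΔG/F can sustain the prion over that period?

The colour assay relies on aggregation of Sup35 reducing termination at ade1-14, and it was established in cells with normal chaperones. Altered Sis1 could shift the soluble Sup35 pool and hence the shade. To bias this count, however, it would have to make stable prion carriers as red as cured cells, or cured cells pink. Nothing given suggests so large a shift, and the parallel controls define both colours.

The shuffle also assumes that full-length Sis1 is gone by scoring. Uracil auxotrophy supports plasmid loss, and two rounds of colony growth provide roughly forty generations, ample to dilute inherited protein. Recombination could restore the G/F region on the TRP1 plasmid, but should be far rarer than ordinary plasmid loss.

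Finally, selection could favour cured cells if the prion became toxic. Sis1-ΔG/F supports growth and retains the C-terminal client-binding region, so a large penalty is not expected, particularly with a weak variant.

The pink fraction should therefore approximately equal the true fraction, with no substantial bias expected in either direction. It can be reported for each variant as maintenance through 5-fluoroorotic acid selection and one further passage, counting sectored isolates as retaining the prion and noting them separately.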